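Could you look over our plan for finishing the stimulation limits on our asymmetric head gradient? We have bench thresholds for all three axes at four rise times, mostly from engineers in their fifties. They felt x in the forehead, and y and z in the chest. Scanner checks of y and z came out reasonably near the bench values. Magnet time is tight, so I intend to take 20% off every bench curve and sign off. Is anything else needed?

Measure x in the scanner before you sign. The axis that stimulates the face can lose about twice as much as the others on transfer, so y and z cannot vouch for it. Its threshold climbs especially fast with age and with incomplete insertion, on the order of 20 mT/m per centimeter.

1. Enroll 20–30 volunteers who span the ages you will scan. Recalling your engineers would check the setup but retain their age bias.
2. Use your imaging RF coil, insert each head as far as you ever will, and read the glabella-to-isocenter distance from a localizer.
3. Approach first sensation in small amplitude steps at each rise time, noting where it occurs. Repeat 2 and 4 cm footward, because the slope I quoted comes from a single coil.
4. Run a logistic regression of sensation on amplitude, rise time, centered age, and offset, letting the last two interact with rise time. Include people who reached the hardware maximum without sensation.
5. Derive limits for your younger participants at the deepest position.

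Pool the bench data only after comparing them at matched age and position.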